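On a cold gel containing potassium, a single folded strand of guanine-rich DNA can trail behind unfolded DNA. Its loops place it among complexes of several strands, so anyone judging by position alone counts too many.

A 40 kDa band from DNA-damaged cells can deceive too. It has the size and antibody reactivity of a piece cut from focal adhesion kinase, yet is a newly synthesised protein, FRNK. Both readings treat a shared property as proof of identity.

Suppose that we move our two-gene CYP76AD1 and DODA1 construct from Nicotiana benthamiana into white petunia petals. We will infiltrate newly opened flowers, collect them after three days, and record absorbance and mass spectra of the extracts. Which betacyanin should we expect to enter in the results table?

Any final decoration is left to the host, and differently decorated products can be indistinguishable to a detector. Here m/z 551 and absorbance near 538 nm form the crowded band, so betanin could be overreported.

In N. benthamiana, sparse evidence favours gomphrenin I, probably because a resident enzyme glucosylates betanidin at position 6 rather than 5. Petunia may differ, so leave the entry open until you have done the following.

1. Obtain gomphrenin I and betanin standards.
2. Confirm their separation on C18, using 2–22% acetonitrile in 0.1% formic acid over 20 minutes.
3. Compare the petal pigment's retention time with both.
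4. Spike each separately, accepting only a match that enlarges the peak without splitting it.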